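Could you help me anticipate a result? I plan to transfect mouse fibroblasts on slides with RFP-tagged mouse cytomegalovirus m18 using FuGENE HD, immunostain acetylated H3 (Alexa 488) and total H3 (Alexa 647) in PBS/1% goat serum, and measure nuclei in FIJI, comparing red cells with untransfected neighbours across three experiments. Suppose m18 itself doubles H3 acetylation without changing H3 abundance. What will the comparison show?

Let's follow what touches these cells and ask whether it treats red cells differently from their neighbours. FuGENE and plasmid DNA can stress cells, which could shift acetylation. However, the whole slide meets the complexes, and many non-red cells take some up. To mislead us, the extra burden in red cells would have to change acetylation across the nucleus by something approaching twofold, which is unlikely in healthy, moderately expressing cells. An RFP-only transfection would reveal any smaller contribution.

Next come the usual fixation and permeabilisation, followed by PBS and goat serum. Could acetyl marks disappear during staining? Fixation stops the cells' deacetylases, acetyl-lysine is stable in PBS, and dilute serum has no meaningful ability to strip it from fixed chromatin. Both groups also share every solution.

Then we have the labels. RFP sits between Alexa 488 and Alexa 647, so leakage could brighten precisely the cells we are scoring. With ordinary filters or sequential acquisition, that should be small beside the signal from abundant histones, and a transfected slide without antibodies would confirm it.

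So we should see about twice the background-subtracted acetyl-H3 signal in red nuclei, unchanged total H3, and a roughly doubled 488/647 ratio. Dividing by total H3 also absorbs most of the variation in chromatin content through the cell cycle. A little nonspecific staining or a few faint expressers counted as neighbours may pull the figure slightly below two, but the comparison should show m18's effect.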